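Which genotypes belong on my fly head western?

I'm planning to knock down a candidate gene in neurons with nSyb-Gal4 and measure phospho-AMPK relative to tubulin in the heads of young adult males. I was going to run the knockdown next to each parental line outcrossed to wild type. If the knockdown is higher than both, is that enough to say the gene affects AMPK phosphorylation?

No, because neither parental control expresses a hairpin. In that tissue, nSyb-Gal4 driving any of a range of hairpins, including one with no fly target, gives roughly double or triple the driver-only signal. Your knockdown could beat both controls without the gene being involved.

Cross the same driver to a non-targeting hairpin, matching the background if you can, and blot those heads beside your other genotypes. A similar signal would leave your gene's role undecided. Claim the effect only if your knockdown is clearly higher than that control.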